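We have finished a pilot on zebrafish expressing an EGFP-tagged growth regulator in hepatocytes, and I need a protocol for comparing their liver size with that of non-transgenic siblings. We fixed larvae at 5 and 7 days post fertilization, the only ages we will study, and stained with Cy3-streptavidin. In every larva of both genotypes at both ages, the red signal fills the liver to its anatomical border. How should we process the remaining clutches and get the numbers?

Use Cy3-streptavidin to outline every liver. That choice misleads when a transgene disturbs hepatocytes so that their endogenous biotin signal disappears in one group, as happens with UHRF1 overexpression. Existing tissue then gets counted as missing. Your stain reaches the anatomical border in both genotypes at both ages, so the red outlines are comparable and the standard procedure applies.

1. Collect both genotypes from each clutch at matching ages, after rearing them under the same conditions. Record which clutch each larva came from.
2. Leave the larvae in 4% paraformaldehyde overnight. Take them into methanol, store them overnight at 4°C, and bring them back into aqueous buffer.
3. Apply 3% BSA for 90 minutes, followed by Cy3-streptavidin at 1:500 overnight at 4°C, and wash. Handle the genotypes side by side so that batch differences affect them equally.
4. Mount each larva with its left side facing the objective. Keep orientation consistent, since a rolled larva presents a different outline. Use the same magnification throughout and avoid saturating the signal.
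5. Code the files and give the person tracing only the red channel, because green would reveal the genotype. Decide beforehand what damage or poor mounting justifies exclusion.
6. Draw around the left lobe, keeping gut and yolk outside the boundary, and convert pixels to square micrometers with the microscope's calibration.
7. Plot individual values and compare genotypes at each age, accounting for clutch. If you analyze natural-log areas, exponentiate the genotype difference and its confidence limits to obtain the ratio of transgenic to sibling size.

Describe the outcome as projected left-lobe area measured by Cy3-streptavidin in both groups, and mention that staining covered the whole organ. You can read a difference between genotypes as a difference in that area.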